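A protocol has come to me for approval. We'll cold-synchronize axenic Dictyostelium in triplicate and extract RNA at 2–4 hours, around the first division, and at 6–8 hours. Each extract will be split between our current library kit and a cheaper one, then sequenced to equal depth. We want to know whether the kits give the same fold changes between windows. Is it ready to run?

This contrast is anchored on a conspicuous event during recovery from stress. Transcripts can run ahead of such events, which causes trouble once the gene list is given a biological name. Here the early window would favor G2 growth genes, and the first cycle is probably skewed by cold. Calling the result an M/S signature could get the phases backwards, and for that purpose I'd want 5–7 hours against 3.

All of that may happen in these flasks, but both kits receive the same RNA. Whatever phase an extract represents, its true composition is identical in the two halves, and agreement between kits is all we're asking about. I'll approve the windows as written and compare the fold changes gene by gene.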